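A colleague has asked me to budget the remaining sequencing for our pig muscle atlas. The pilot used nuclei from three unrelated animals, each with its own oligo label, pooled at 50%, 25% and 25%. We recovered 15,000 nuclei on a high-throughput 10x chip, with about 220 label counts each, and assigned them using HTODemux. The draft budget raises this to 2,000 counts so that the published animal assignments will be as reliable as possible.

I doubt that increase would buy reliability. HTODemux and GMM-Demux can lose accuracy beyond an optimal depth by calling single nuclei doublets, and we already exceed the roughly 100 counts that most callers need. Unless the labels look noisy, I'll keep the money and move to deMULTIplex2 or demux_tags.

My yardstick comes from loading. At 0.4% per 1,000 nuclei, total doublets should be 6%. The squared pool shares sum to 0.375, so labels should reveal 6% × 0.625, or about 3.8%.

There is little evidence on where the optimum lies, so I'll subsample the pilot in triplicate at several levels from 0.1% to 50%. I'll run the old and new callers on the same nuclei, full depth included, and watch for doublets climbing beyond 3.8%. Consensus genotype calls can settle disputed nuclei. A flat curve wouldn't vouch for 2,000 counts, which would need rechecking.

I also want to rule out too few doublets or excess unassigned nuclei after switching. Lenient hashedDrops and hashSolo can cause the former, and default hashedDrops the latter.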